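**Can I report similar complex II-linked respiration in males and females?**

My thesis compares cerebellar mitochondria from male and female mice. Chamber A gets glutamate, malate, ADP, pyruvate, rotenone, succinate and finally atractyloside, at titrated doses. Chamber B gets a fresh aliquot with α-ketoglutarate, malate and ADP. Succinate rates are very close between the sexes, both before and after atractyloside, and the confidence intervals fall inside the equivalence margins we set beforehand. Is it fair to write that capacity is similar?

**Best answer**

Yes, that is a fair reading.

The time to doubt matching succinate rates is when α-ketoglutarate was added earlier in the same run. It can hold down succinate respiration even with rotenone present, probably by encouraging oxaloacetate formation and so inhibiting complex II. Two groups with different capacities can then give the same plateau.

Your α-ketoglutarate went only into chamber B, and your succinate rates come from chamber A. Those mitochondria had glutamate, which helps dispose of oxaloacetate through aspartate aminotransferase. That is a suitable background for this comparison, so you have nothing to correct.

Write it up in the ordinary way, treating each independent preparation as one observation. Give the absolute phosphorylating and non-phosphorylating rates per milligram of protein, the differences between the sexes with their confidence intervals, and your preset margins. List the additions for each chamber in order in your methods. You could say, "Complex II-linked respiratory capacity, measured with succinate in the presence of glutamate, malate, pyruvate and rotenone, was similar in males and females."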